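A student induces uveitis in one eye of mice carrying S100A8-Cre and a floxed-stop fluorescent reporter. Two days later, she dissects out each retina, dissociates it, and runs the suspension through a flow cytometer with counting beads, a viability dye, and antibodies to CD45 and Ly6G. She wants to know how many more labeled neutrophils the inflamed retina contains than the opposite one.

Most people would simply count labeled neutrophils and compare sides.

**1. When can this driver mislead?**

It can fail in live luciferase imaging of uveitis, where glow from nearby tissue may obscure the eye. LysM-Cre is preferred there for its contrast.

**2. Does that concern apply to her samples?**

It does not. She measures dissociated retinal cells individually, so skin contributes no background light.

**3. How should she proceed?**

She should keep the line, gate live single cells positive for CD45, Ly6G and reporter, calculate totals from the beads, and subtract the opposite retina's count.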